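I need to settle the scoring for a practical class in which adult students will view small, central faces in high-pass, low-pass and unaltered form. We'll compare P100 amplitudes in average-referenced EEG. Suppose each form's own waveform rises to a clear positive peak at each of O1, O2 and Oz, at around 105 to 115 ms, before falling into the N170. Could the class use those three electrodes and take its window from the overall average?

The thing to remember with filtered faces is that small, central high-pass ones can give a negative occipital peak in average-referenced adult recordings. When they do, the maximum at O1, O2 and Oz isn't a P100, and an overall average can cover up the problem. That is when I'd score every condition at PO7 and PO8, after confirming positive peaks there. Results aren't uniform across labs, so the waveforms in hand have to decide.

In the case I'm supposing, they do decide. Each form, including high-pass, is clearly positive at each occipital electrode when viewed on its own. There are no opposite signs to cancel. The peaks also fall close together, so the overall average will represent their timing fairly. The standard method is sound.

The worksheet can go like this.

1. Students will save the separate condition plots, drawn through the N170, as their record that polarity and timing agree.
2. They will average O1, O2 and Oz into one occipital waveform for each person and condition.
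3. They will collapse across people and conditions to locate the P100 and choose a common window. A range of 60 to 140 ms comfortably holds peaks near 110 ms.
4. They will check that individual peaks lie inside it. If peaks sit on a boundary, they will widen it for all three forms.
5. They will extract the positive peak's amplitude and latency, then compare the forms within participants.

I won't put an expected ranking on the answer sheet. Some labs find the high-pass P100 smaller and others larger, and they disagree on its timing too, so students should report whichever order they get.

With those waveforms, I have no reason to move the measurement. The class will use O1, O2 and Oz and take its window from the overall average.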